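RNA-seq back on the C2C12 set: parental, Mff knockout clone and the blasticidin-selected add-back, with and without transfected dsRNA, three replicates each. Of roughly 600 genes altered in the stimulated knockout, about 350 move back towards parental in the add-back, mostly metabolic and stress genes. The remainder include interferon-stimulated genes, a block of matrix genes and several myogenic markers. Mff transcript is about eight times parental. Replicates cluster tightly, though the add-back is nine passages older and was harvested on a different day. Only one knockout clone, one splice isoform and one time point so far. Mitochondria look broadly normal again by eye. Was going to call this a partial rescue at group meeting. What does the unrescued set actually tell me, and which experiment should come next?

The unrescued set shows what this add-back failed to restore, but cannot yet tell you whether those genes depend on Mff. Matrix and myogenic genes most likely reflect clonal variation or differentiation state, as C2C12 cells are sensitive to passage and confluence. The interferon genes could reflect that too, or dsRNA delivery, excess Mff, isoform, timing or Mff phosphorylation. In fibroblasts, stably expressed wild-type Mff can become heavily phosphorylated at its AMPK site (S146, depending on isoform), which favours fission but inhibits MAVS signalling. That would fit your normal-looking mitochondria, though it may not hold in C2C12. Tight replicates don't remove the harvest-day confound, which also affects the 350 rescued genes.

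"Partial transcriptional rescue in one clone, with Mff overexpressed" is fair for group meeting. Beforehand, check whether the remaining 250 already differ without dsRNA, and fit a genotype-by-treatment interaction to separate baseline shifts from altered induction. Plot effect sizes to distinguish unchanged genes from near misses and overshoots.

Next, I would test independent Mff loss, using fresh knockout pools made with two guides and a non-targeting control. Run your existing lines alongside, matching density and harvest day, and passage where possible. Blot for total and phospho-Mff, check dsRNA uptake, and use qPCR at 0, 3, 6 and 12 hours for Ifnb1 and a few genes from each block. Two siRNAs are a quicker alternative.

Changes absent from well-depleted pools are probably peculiar to your clone. Those that recur are probably Mff-dependent, and justify a better add-back. If your add-back's ratio of phosphorylated to total Mff exceeds parental, test interferon rescue with transient wild-type Mff against empty vector, or stable non-phosphorylatable S146A, which sacrifices normal AMPK control. Otherwise, try an inducible add-back titrated to parental protein levels, rechecking phosphorylation, followed by a second isoform if that fails.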